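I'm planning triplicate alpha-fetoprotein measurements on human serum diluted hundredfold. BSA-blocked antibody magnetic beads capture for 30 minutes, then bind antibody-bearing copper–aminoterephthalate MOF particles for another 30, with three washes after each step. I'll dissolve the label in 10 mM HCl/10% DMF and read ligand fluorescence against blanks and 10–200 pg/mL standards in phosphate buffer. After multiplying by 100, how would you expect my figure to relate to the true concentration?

Let's follow the signal from the serum to the cuvette. The beads capture alpha-fetoprotein, the second antibody attaches a MOF particle, and acid breaks that particle into many fluorescent aminoterephthalate molecules. Our standards of 10–200 pg/mL correspond to 1–20 ng/mL in the original serum, which suits typical healthy adult concentrations.

First we should ask whether buffer standards can represent serum. Serum proteins could hinder capture or stick to the beads, and albumin can bind copper and might attack the label. However, we start with only 1% serum, use blocked beads, and wash three times before the MOF arrives. Another three washes precede the reading, so very little serum reaches either the label or the fluorimeter. A substantial bias would require serum to alter capture or nonspecific binding markedly even at this dilution, which is unlikely for an ordinary specimen.

Next we can consider the readout. Released copper might quench some fluorescence, and protonation changes the ligand's brightness. But 10 mM acid strongly disfavours copper binding to the ligand, and standards and samples end up in the same solvent with comparable amounts of label. Any loss of brightness is therefore already built into our calibration.

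Finally, we need to stay on the curve. Serum from pregnancy or a patient with a liver tumour can far exceed 20 ng/mL and would need further dilution. Washing away unbound antigen before adding the label largely prevents a high-dose hook, so such a sample should read above the top standard and be easy to recognise.

For a diluted reading within the standards, we should expect the figure multiplied by 100 to be close to the true concentration, roughly within 10–20% and less precise near the bottom of the curve. A reading of 50 pg/mL would mean about 5 ng/mL in serum, with no reason to expect a large bias in either direction.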